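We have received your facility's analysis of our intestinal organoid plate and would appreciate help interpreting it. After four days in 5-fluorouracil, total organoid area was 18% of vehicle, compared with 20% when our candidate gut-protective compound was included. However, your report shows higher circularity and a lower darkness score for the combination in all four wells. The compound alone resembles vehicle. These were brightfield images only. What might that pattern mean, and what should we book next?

The likeliest reading is that your compound hasn't restored growth, but may have left the remaining organoids in better condition. Dying organoids usually turn dark and ragged, so rounder, clearer ones could be arrested but alive. The difference between 18% and 20% is too small to count as protection.

The main alternative is fluid swelling, which also makes organoids rounder and paler. The normal appearance with compound alone argues against simple secretion, although injured tissue can become cystic. Check the original images for intact epithelium versus thin-walled cysts, and that the masks exclude debris. Four wells on one plate also still represent one experiment.

I'd book a washout and regrowth assay, since it tests whether functional stem cells survive. Repeat vehicle, compound, 5-fluorouracil and the combination, wash on day four, then passage the same fraction of each well into drug-free medium. Count new organoids and buds after five to seven days, across three independent experiments. Include a 5-fluorouracil dose giving about half the vehicle area, because your current dose may overwhelm modest protection.

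On parallel wells, add Hoechst, propidium iodide and caspase-3/7 imaging on days two and four. Less death with better regrowth would support protection, while equal death and regrowth would suggest only a shape change. If protection holds, check that the compound doesn't also protect tumour cells.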